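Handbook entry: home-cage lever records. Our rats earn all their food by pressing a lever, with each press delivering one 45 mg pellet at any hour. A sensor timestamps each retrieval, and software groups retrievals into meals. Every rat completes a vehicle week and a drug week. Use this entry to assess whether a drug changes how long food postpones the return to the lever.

1. Multiply each meal's pellet count by 0.045 to obtain grams. Do not divide the next interval by this amount, because rats often return with food still in the gut, and the quotient also confuses baseline waiting with food-dependent delay.
2. Carry earlier meals forward, since the rat responds to its total load. Starting from zero after a long pause, calculate end fullness = max(0, √previous end fullness − k × gap/2)² + grams. The gap is the time since eating last stopped.
3. Choose the emptying constant k that best predicts held-out vehicle intervals, and use it for both weeks so that they share a scale. Repeat at 0.5k and 1.5k, because fullness is only modelled.
4. Fit `interval ~ fullness * treatment + (1 | rat)`, pairing each complete interval with fullness at its start. Intercepts estimate baseline waiting, and slopes estimate delay per gram.
5. Fit light and dark separately, carrying fullness across the boundary, because phase differences can exceed drug effects.
6. Measure emptying independently before claiming greater sensitivity to fullness, since slower emptying can look the same.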